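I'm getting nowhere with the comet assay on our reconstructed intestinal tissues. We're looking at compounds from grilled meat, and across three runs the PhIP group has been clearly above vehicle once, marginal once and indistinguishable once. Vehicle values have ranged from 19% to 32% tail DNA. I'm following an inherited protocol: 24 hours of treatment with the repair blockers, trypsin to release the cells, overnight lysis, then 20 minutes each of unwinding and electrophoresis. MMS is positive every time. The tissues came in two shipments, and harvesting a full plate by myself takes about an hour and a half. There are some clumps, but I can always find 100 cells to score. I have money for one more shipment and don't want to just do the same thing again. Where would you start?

Start with the vehicle background, since 19 to 32% could easily hide a modest PhIP response. My suspects, in order, are:

1. The blockers. A 24-hour exposure causes breaks by itself. Try lower concentrations or just the final 4 hours. If you use 1 mM hydroxyurea and 10 µM AraC, try a quarter of each. That is a starting point for differentiated bronchial cultures, so it needs testing in intestine.
2. The harvest. Ninety minutes allows both handling damage and repair. Stagger dosing and harvest four to six tissues at a time, balanced across groups. Keep trypsin brief, quench cold, strain at 40 µm and get each batch straight into agarose and lysis.
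3. Weak or variable activation. PhIP needs CYP1A activity, which may differ between shipments. MMS tests neither activation nor whether the blockers work.

Before ordering, plot your existing vehicle values against harvest order and shipment. A rise with order points to handling.

Then spend about twelve new tissues on vehicle with no blockers, 4 hours, 24 hours or 24 hours at quarter strength, all harvested quickly. Aim for around 10% tail DNA or less without blockers. If all four are high, fix dissociation first.

Use the remainder for PhIP in triplicate under the best blocker conditions, with benzo[a]pyrene, with and without blockers, to check that you still detect adducts. Include N-hydroxy-PhIP if you can, since a response to that but not PhIP implicates activation. It is also your fallback test compound.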